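A control lane on a nitrocellulose membrane can glow with labelled RNA when it ought to be blank. The membrane should keep only RNA crosslinked to protein, but some products hold free RNA too. Why is unknown. The general point is that a separating material may catch what you assume it lets through.

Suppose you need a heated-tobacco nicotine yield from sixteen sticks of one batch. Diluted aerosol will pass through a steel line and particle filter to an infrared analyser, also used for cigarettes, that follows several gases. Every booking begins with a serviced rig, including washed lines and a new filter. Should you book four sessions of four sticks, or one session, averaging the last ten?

Both options rely on a separator passing the substance of interest, and any that it holds is counted in the wrong place or missed.

| Role | RNA mapping | Aerosol rig |
|---|---|---|
| Solid | Membrane | Filter, line and deposits |
| Meant to pass | Free RNA | Nicotine vapour |
| Measured | What stays | What passes |
| Error | High | Low |

The match is one of pattern, and the remedy differs. Membrane retention depends on the product bought, while nicotine retention depends on how much the path has been used. Successive sticks can give smaller, later peaks, probably because condensate absorbs nicotine and lets it go slowly. The last ten could agree closely and all be low, even on a rig that is stable with cigarettes.

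Choose the four sessions, because the trustworthy sticks are the first through a clean path. Discard none as conditioning. Four is only a starting number, so check it with a separate pilot of at least ten. Keep sticks only while yield holds and nicotine peaks alongside a volatile gas such as acetaldehyde, shortening the sessions if necessary. Report the mean and spread across sessions.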